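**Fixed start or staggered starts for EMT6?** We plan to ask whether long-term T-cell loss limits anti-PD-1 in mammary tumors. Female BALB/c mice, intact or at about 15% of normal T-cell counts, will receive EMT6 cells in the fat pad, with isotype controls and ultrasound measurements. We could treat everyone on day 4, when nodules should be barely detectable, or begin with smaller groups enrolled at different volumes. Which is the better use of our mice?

**Best answer:** The fixed start examines a diminished resource at just one level of demand, and a low one. Output tracks supply only while supply is the bottleneck, so a large loss can have no visible effect when little is needed.

Your supply is T cells, and demand presumably grows with the tumor. If a small pool can deal with a day-4 nodule, you will get tidy, matching responses and underestimate how much T-cell numbers matter.

I would stagger. In the MC38 colon model, anti-PD-1 alone can work against just-palpable tumors even in severely depleted mice, obscuring their defect. EMT6 may behave differently, and laboratories do not even agree about how larger MC38 tumors respond, so this needs checking directly. Enroll both hosts at several sizes, from barely detectable through 100–200 mm³, and look for clear benefit in intact mice that shrinks with depletion.

If you go straight from both hosts responding to neither, consider chemoradiotherapy in every arm. With 100–150 mm³ MC38, 12 Gy locally and 4 mg/kg cisplatin two days before antibody can bring out a benefit in controls alone. For EMT6, pilot those doses and the shielding, aiming for a temporary delay that anti-PD-1 clearly extends in intact mice.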